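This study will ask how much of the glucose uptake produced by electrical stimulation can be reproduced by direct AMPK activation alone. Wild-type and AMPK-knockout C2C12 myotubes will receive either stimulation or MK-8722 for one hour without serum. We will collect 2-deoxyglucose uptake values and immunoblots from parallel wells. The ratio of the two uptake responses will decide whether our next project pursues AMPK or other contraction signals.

The ratio depends on a drug dose that activates AMPK without compromising mitochondria, so we will fix that dose before measuring uptake.

The drug arm will not use 10 µM. In serum-free C2C12 cultures, an hour at that concentration depresses respiration and mitochondrial ATP production without visible cell loss, whereas 1 µM leaves both intact. Energy stress itself promotes glucose uptake, so a dose chosen to guarantee a maximal response could inflate the ratio. The knockout would not expose this error, since deleting AMPK removes both its direct activation and its activation by stress.

1. We will treat wild-type myotubes with vehicle or 0.1, 0.3, 1, 2.5 and 10 µM, using the study's medium and timing and one DMSO concentration. Phenformin will provide an energy-stress reference. Our leading candidate is 1 µM. Purified-enzyme EC50 values will play no part, as preparations can differ tenfold or more.

2. We will blot phospho-ACC and AMPK phospho-Thr172, normalise each to its total protein, and plot both against dose. Rising Thr172 phosphorylation will count only as a warning, because this drug class can also protect the site from phosphatases.

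3. If ACC phosphorylation reaches a plateau before Thr172 phosphorylation increases, we will select the lowest plateau dose.

4. If they increase together, we will measure oxygen consumption at the lowest dose giving strong ACC phosphorylation. A fall will send us to a lower dose or another activator. With no fall, we will retain the dose and report it as provisional, because activated AMPK may conceal mild stress.

5. At the selected dose, we will calculate (drug uptake − vehicle uptake) / (stimulated uptake − unstimulated uptake), using the knockout to test whether each response requires AMPK.

If the drug reproduces most of the stimulation response and needs AMPK to do so, we will pursue AMPK. Otherwise we will give priority to other contraction signals.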